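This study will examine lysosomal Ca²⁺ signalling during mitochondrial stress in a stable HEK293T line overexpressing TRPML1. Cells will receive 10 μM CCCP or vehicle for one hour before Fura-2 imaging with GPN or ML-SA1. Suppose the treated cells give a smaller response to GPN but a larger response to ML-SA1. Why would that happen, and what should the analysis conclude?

**Expected outcome.** This treatment does lower the GPN response and raise the ML-SA1 peak in overexpressing cells. GPN releases Ca²⁺ independently of TRPML1 and roughly tracks store content, whereas the agonist response also depends on channel activity. We will not infer either response from the other.

**Explanation.** CCCP increases basal TRPML1 current through reactive oxygen species in overexpressing cells, and it increases agonist-evoked current at endogenous channel levels. Sensitization is therefore the likely source of the larger peak, though reduced mitochondrial Ca²⁺ uptake could add to it. The smaller GPN response is less well understood. Active channels may partly drain the store, or CCCP may act independently of TRPML1, for instance through ATP loss.

**Procedure.**

1. Assign separate sister coverslips to GPN and ML-SA1 within each treatment, so that neither probe depletes the store before the other is tested.
2. Image in Ca²⁺-free solution containing 1 mM EGTA to exclude Ca²⁺ entry from the bath.
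3. Use submaximal ML-SA1, and confirm that both probes give clear, unsaturated responses after vehicle.
4. Complete at least three independent experiments.
5. Calculate each response as the peak Fura-2 ratio minus its baseline, and compare CCCP with the matching vehicle separately for each probe.

**Interpretation.** Opposite changes will be described as divergence, without assigning a cause from these traces. The pairing has not been benchmarked against a direct measure of store content, so we will not convert the responses into amounts of stored Ca²⁺. If they move together or remain unchanged, we will record lysosomal currents before excluding sensitization.

**Reporting.** A claim of TRPML1 leak will require additional evidence that Ca²⁺ inside lysosomes falls and that this fall needs TRPML1 activity. The main figure will show both responses, with the ML-SA1 peak described as agonist-evoked release and never as store size.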